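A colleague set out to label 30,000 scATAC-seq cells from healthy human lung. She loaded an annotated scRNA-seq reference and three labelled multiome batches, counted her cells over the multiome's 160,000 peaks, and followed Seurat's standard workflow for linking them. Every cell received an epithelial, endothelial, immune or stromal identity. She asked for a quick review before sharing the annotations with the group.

I would rerun this with gene activity before sharing it. Although the multiome bridge accepts peaks, gene totals can misclassify fewer cells, probably because denser counts compensate for the enhancers left out.

She should tally fragments from 2 kb upstream through each gene's end, using one annotation and normalization for bridge and query. She can then rebuild the bridge's ATAC reduction from that matrix, project her cells and transfer again.

This advice has limited backing, so she should try each batch as bridge, label the others from ATAC alone, and let average per-type error choose between the inputs.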